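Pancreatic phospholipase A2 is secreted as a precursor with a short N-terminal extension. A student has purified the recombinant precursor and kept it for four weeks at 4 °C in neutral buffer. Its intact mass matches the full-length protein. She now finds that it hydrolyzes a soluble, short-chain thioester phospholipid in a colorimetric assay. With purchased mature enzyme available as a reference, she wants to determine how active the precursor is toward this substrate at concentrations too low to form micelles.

Before assigning activity to a stored precursor, ask whether its active form can generate more of itself. Urokinase can, apparently even when the precursor carries the plasmin-resistant K158E substitution. That is why it is stored with benzamidine and separated from the inhibitor just before measurement.

Here the mature enzyme is a phospholipase. Activation requires cleavage of a peptide bond, normally by trypsin, and phospholipase A2 cannot perform that reaction. A trace of mature enzyme therefore cannot multiply in the tube. The student can use her stock directly and make the usual comparison.

1. Determine the concentrations of precursor and mature enzyme from their absorbance at 280 nm.
2. Prepare one assay buffer for both proteins, containing the calcium needed for catalysis and the thiol reagent DTNB. Hold the pH and temperature constant.
3. Choose several substrate concentrations below the critical micelle concentration. The mature enzyme accelerates greatly at lipid interfaces, so aggregates would distort the comparison.
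4. Record a blank without protein at each concentration to measure spontaneous hydrolysis.
5. Add protein and follow the initial linear increase in absorbance at 412 nm, in triplicate. Confirm that doubling the protein doubles the corrected slope.
6. Convert each blank-corrected slope to a rate using v = slope / (ε × l), where l is the path length and ε is about 14,150 per molar per centimeter.
7. Divide v by the enzyme concentration and plot the result against substrate concentration. The slope of the linear region at low substrate estimates kcat/KM.
8. Divide the precursor's value by the mature enzyme's value, and propagate the uncertainty of both slopes.

The resulting ratio describes the precursor's activity toward dissolved substrate. It should be reported with the buffer, temperature and substrate range, along with the mass measurement that confirms the protein's identity.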